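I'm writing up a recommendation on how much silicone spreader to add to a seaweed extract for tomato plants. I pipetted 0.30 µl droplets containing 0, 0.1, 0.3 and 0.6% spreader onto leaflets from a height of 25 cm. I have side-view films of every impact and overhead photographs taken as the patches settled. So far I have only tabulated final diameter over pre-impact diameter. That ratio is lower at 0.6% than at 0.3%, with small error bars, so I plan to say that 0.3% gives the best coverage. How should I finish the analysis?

Hold that recommendation until you have compared the wetted areas themselves. Pipetting can leave bubbles in surfactant droplets, especially concentrated ones. Your 0.6% droplets may simply have looked bigger before impact, which could lower their ratio even if they covered more leaf. Small error bars would not reveal a consistent bias of that kind.

Start with the overhead photographs. Choose one time after all the patches have settled, trace each area A, and rank the mixtures by it. You already used the same volume and height throughout, so this comparison answers your question directly.

Where a photograph is unusable, recover the final diameter D by multiplying the ratio by that particular droplet's imaged diameter, D₀. Then use A = πD²/4 as a circular approximation. Multiplying by a single nominal diameter would carry the bias forward.

Next, work out the diameter of the liquid alone. For 0.30 µl, Dₗ = (6V/π)^(1/3) = 0.831 mm. If your report needs a ratio, give √(4A/π)/Dₗ.

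Then go through the films for bubbles. Flag any droplet that exceeds 0.831 mm by more than the scatter in your 0% group, and estimate its air fraction from φ = 1 − (Dₗ/D₀)³. A droplet measuring 0.92 mm, for instance, would be about a quarter air. If large droplets show no bubbles, weigh a batch to check what the pipette delivers.

Plot D₀, bubble frequency, area and your original ratio against concentration. If D₀ climbs where the ratio drops, suspect the denominator. Rank the bubble-free droplets separately as well, since bubbly ones can burst into films that cover extra surface. If D₀ matches Dₗ throughout, your original ratio is valid.

Finally, report the change in area at each increase in spreader, because 0.6% may still offer little benefit. The bubble evidence is qualitative and rests on one surfactant and one leaf species, so let your own films decide. Test coverage and retention with a real sprayer before extending the advice to growers.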